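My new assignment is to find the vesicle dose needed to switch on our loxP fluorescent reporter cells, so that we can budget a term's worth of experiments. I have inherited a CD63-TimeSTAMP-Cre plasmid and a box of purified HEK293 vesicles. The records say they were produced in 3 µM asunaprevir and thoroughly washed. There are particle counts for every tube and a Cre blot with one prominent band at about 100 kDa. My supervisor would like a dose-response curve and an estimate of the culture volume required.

Before diluting anything, I need to know how much released Cre a dose contains. Free Cre runs around 38 kDa, so this stock holds almost entirely anchored protein. A flat curve from it would tell me little about the dose of a good preparation. I cannot expect to rescue it in the incubator either, because vesicles produced with the inhibitor remain uncut after washout and days of warmth.

That puts new production ahead of the titration.

1. I'll transfect fresh cells, use no asunaprevir at any stage, and collect after about two days. The linker seems to cut slowly enough that some Cre gets packaged anyway.
2. In parallel I'll build the Synechocystis DnaB mini-intein version, with C1A to block N-terminal cleavage and S155D to favor release. It should carry more free Cre, and it is the only one of the two designs with demonstrated delivery.
3. I'll freeze both straight after purification and regard their cleavage as final.
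4. I'll blot lysates and equal particle counts, with the inherited stock as my uncut reference and unanchored Cre as a loading comparison. I'll note free/(free + fusion), then select the batch with the most free Cre per particle.
5. Since these expectations rest on a few blots, I'll compare 0 and 24 hours at 37 °C myself. Protease treatment with and without detergent will show whether the Cre is enclosed.
6. Only then will I titrate particles on reporter cells. Endosomal escape is a separate barrier, so I'll test chloroquine around 50 µM, track viability, and score fluorescence at 48 hours. Fusogen-bearing Cre vesicles will confirm that the reporter responds.

If I reach a useful response, the required culture volume is particles per well multiplied by the number of wells, divided by purified particles per milliliter of culture. That estimate will apply only to the same linker, production conditions, and chloroquine dose.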